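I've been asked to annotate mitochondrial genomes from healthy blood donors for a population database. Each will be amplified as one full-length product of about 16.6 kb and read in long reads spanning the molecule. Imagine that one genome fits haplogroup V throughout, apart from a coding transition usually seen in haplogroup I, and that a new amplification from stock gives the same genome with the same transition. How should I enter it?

A repeated variant can be falsely reassuring when a genome is pieced together from separate PCRs. There, the fragment carrying it may be the only one from the intended donor, and repeating that fragment leaves the others untested. I would then need a fresh read of an informative segment from the remainder.

Here, though, the whole genome is a single amplicon. There are no separately amplified pieces to exchange, and the spanning reads put the transition on the same molecules as the V markers. The repeat from stock also covers those markers along with the unexpected base, so there is no untested remainder.

I can treat this as ordinary variant assessment. I'll look at base quality and read support at the position, note whether it appears homoplasmic, and check whether the site is known to mutate recurrently. The same transition can arise independently in different lineages, so its presence in haplogroup I doesn't disqualify it. With sound read support, I'll enter the genome as V and list the transition as a private mutation.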